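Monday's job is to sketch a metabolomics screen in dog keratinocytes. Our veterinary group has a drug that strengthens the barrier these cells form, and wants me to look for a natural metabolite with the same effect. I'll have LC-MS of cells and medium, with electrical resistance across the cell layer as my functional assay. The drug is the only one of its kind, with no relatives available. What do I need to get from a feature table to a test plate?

My first instinct is to sort by intracellular increase, but a pool's size doesn't tell me its flux. In cultured human preadipocytes, a metabolite can drop in treated cells while rising in the medium, and still copy the drug when added. Dog keratinocytes are outside that evidence, so my working assumption is that a drop disqualifies nothing.

Ideally I'd prioritize changes that an inactive relative fails to produce. Without one, I have to lean on the medium.

I'll sample cells and medium at baseline and after 24 hours of drug or vehicle, with six biological replicates. After controlling the false discovery rate, I'll remove medium components and changes due to medium alone, keeping both increases and decreases. Then I'll compare each candidate's raw medium peaks between drug and vehicle. The processed table won't do, because its threshold deletes small, real peaks.

Ranking by a rise in the medium has an unknown error rate, but it gives me an order. I'll titrate those risers first, measuring resistance and viability alongside vehicle and the drug.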